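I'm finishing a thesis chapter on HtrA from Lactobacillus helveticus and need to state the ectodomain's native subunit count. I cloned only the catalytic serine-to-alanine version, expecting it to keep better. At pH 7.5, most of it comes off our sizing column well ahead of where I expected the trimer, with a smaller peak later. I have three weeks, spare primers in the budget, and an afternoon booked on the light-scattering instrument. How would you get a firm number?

Spend the first two weeks making wild type, since a more accurate mass for your present protein won't answer the question. The inactivating change can shift an HtrA from monomer to predominantly hexamer. We don't know how commonly this happens, and a direct comparison will tell you for yours.

Order reversion primers and preserve the tag and construct ends. Take both proteins through native nickel and sizing steps, collecting all peaks. Related ectodomains can be isolated with the serine in place, so try it before worrying about storage. Look for a full-length band and for β-casein digestion at 37°C, using 10 µM of each protein.

In week three, compare 10, 50 and 200 µM injections without substrate, and bring both proteins to your booking. Measured mass divided by sequence mass gives the count. Reinject the mutant's separated peaks too, since slow exchange can preserve proportions set during preparation.

Your chapter should give the intact wild type's number, and one is as acceptable an answer as three. Leave refolding for follow-up, because even peptide-free mutant may behave differently. State that your conclusion covers the soluble fragment, as the anchored enzyme could assemble.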